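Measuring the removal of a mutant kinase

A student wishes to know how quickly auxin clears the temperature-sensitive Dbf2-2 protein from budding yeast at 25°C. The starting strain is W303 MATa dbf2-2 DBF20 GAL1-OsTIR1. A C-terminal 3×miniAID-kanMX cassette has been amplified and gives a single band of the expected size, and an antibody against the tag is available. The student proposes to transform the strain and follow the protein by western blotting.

The proposal is sound. Tagging becomes a problem when a weakened protein is the cell's sole source of an essential activity. In dbf2-2 dbf20Δ cells, one or three C-terminal miniAID repeats are lethal without induction, and the downstream bypass CDC14-TAB6-1 must be introduced beforehand. This strain, however, retains DBF20, whose product supports growth even when DBF2 is deleted. A bypass is unnecessary and would only disturb Cdc14 regulation.

Transform directly, allow the cells to recover, and select on YPD with G418 at 25°C. Verify both junctions by PCR, sequence to confirm that the dbf2-2 mutations remain, and freeze independent clones.

For the measurement, grow cells in 2% raffinose and add 1% galactose to induce OsTIR1. Split the culture, giving one half 0.25 mM indoleacetic acid and the other solvent alone. Sample both halves at intervals, normalize the tag signal to a loading control, and plot it against time. Continued growth in auxin is expected because Dbf20 is still present, so judge depletion from the blot.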